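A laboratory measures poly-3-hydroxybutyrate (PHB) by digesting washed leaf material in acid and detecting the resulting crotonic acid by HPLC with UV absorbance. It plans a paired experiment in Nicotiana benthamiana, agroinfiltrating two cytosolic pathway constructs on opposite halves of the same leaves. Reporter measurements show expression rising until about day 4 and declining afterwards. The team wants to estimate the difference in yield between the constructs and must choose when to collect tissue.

Let r(t) be the rate of polymer synthesis per gram of leaf. Ignoring degradation and leaf growth, the content at harvest time T is

P(T) = ∫₀ᵀ r(t) dt.

A reporter roughly tracks the enzyme present at one moment, whereas HPLC measures this accumulated total. P keeps rising as long as r is positive, so its maximum comes after the expression peak.

The assay gives a usable number only when P exceeds its quantification limit, L. Cytosolic synthesis is slow, so both constructs can lie below L at days 3–5. Their difference then says nothing, and pairing cannot rescue it. Harvesting early to avoid presumed toxicity thus risks losing the comparison.

To enlarge the integral, renew expression and extend T. Mark both halves of about ten leaves on separate plants, re-infiltrate each with its original mixture, freshly cultured, on day 5, and harvest on day 13. Treat pathway-free controls identically. Verify that the reference exceeds L and the controls, then average the within-leaf differences.

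These dates are practical choices, not derived optima. Only a pilot on your instrument can justify shortening them.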